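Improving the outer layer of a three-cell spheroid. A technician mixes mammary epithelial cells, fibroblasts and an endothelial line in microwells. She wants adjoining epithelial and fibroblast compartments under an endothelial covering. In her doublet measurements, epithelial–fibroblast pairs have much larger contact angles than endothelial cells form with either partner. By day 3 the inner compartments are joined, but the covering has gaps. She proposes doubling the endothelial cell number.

Her proposal is reasonable. Coating cells need to be kept scarce when they bind one inner cell type more strongly than its intended partner does, because they can then enclose it early and block the contact. Her doublets show the opposite ranking: the required epithelial–fibroblast contact is the strongest between unlike cells. She should double the endothelial number, hold the others fixed and assess coverage on day 3. Laboratories report mixed results on such dose effects, which may not generalise, so she should confirm the inner contact in the same images.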